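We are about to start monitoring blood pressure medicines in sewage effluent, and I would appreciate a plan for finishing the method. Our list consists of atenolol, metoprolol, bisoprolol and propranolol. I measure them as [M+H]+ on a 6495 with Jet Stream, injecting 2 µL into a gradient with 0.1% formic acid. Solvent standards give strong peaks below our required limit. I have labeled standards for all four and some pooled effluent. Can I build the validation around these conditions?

Electrospray peak areas arise when compounds leave charged droplets as ions, so they reflect the analyte's chemistry, the eluent and whatever else elutes at that moment. Sometimes the additive dominates. Most sartans, for instance, can give about tenfold more [M+H]+ response on a Jet Stream source with 1 mM ammonium fluoride than with 0.1% formic acid.

Your medicines also treat blood pressure, but all four are beta blockers. They are basic amines that protonate readily and work well in formic acid. The sartan effect establishes no comparable benefit for them, and you already have enough signal. Keep your mobile phase and validate normally.

1. Fix the gradient and record the retention time, quantifier and qualifier for each drug, so that you have identification criteria for real samples.
2. Prepare calibrators covering the expected extract concentrations, with a constant amount of each labeled standard. Plot the analyte-to-label area ratio against concentration and check linearity.
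3. Establish the concentration at which the weaker transition reaches a signal-to-noise ratio of 10. Confirm that your required limit is also achievable in matrix.
4. Extract the pooled effluent, split the extract and spike one portion. Run both portions alongside a solvent standard at the spike concentration. The percentage matrix effect is 100 × (spiked extract area − unspiked extract area) / solvent standard area, and your target is 80–120%.
5. If suppression is excessive, dilute the extract or use a cleanup suited to bases, and then recheck the limit.
6. Spike replicate effluent portions before extraction to assess recovery and precision. Add the labeled standards at this stage in routine work, so that they track both losses and suppression.
7. Include procedural blanks, a carryover blank and quality controls in each batch.

Once these checks pass, you can begin monitoring with the formic acid gradient you have.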